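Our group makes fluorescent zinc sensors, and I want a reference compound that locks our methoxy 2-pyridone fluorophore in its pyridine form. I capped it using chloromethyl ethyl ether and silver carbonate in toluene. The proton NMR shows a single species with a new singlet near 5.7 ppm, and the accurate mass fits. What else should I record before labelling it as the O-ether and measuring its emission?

Record a carbon spectrum, because you probably capped nitrogen. This reagent can overturn silver's usual oxygen preference, and neither measurement distinguishes the isomers. That singlet's carbon belongs near 91 ppm on oxygen and around 71–78 ppm on nitrogen; HMBC correlations to both carbons beside nitrogen confirm the latter. If so, start again without silver, using diisopropylethylamine (2 equivalents) and the volatile, carcinogenic chloride (3 equivalents) in dry DMF for 3 hours at room temperature. Oxygen should predominate, but precedent is limited, so verify the purified isomer before measuring emission.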